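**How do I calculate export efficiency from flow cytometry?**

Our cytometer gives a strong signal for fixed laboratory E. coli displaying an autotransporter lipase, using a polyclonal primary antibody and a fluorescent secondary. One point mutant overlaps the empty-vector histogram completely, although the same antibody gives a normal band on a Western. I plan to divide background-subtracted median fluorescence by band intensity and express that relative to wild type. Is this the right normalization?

That ratio assumes the antibody binds both folded proteins equally well, which your Western cannot establish because it uses denatured protein. One substitution can wipe out polyclonal staining of a passenger that is still exported and active, probably by shifting its conformation. Your formula would then report zero export for a displayed enzyme. Nobody knows how common this is, so check your mutant before calculating anything.

Put a triple FLAG tag in both passengers, near the C terminus and away from the mutation, and confirm that expression is unchanged. Run two-color cytometry for tag and passenger in one strain, including untagged and export-defective controls. Cells positive for FLAG alone carry surface protein that your polyclonal misses.

Back this up by treating unfixed cells with proteinase K, starting at 20 µg/mL and 10^9 cells/mL at 37°C. Stop and blot. If the passenger disappears while a protease-sensitive periplasmic control persists, it was exposed.

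Report defective export only if there is no surface tag, no release, and no digestion until you permeabilize the cells.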